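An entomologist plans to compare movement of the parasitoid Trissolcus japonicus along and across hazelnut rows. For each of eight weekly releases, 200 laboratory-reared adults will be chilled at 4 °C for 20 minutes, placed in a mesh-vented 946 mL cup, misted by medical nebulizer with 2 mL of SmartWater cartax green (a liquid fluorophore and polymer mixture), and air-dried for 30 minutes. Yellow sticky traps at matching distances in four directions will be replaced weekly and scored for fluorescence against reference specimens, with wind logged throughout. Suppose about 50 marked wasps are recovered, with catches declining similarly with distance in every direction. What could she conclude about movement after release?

Fifty recaptures from 1,600 wasps is about 3%, a reasonable return for tiny parasitoids on sticky traps. Could the dried polymer have weighed them down or stuck their wings? That would take substantial wetting, whereas a nebulizer makes droplets only a few micrometres across, and most of the 2 mL settles on the cup or leaves through the mesh. The wasps should carry fine specks and be dry at release. Any slight handicap would also apply whichever way they headed, so it is unlikely to explain the even pattern.

Traps at matching distances make the directions comparable, and eight releases with wind records guard against one breezy day deciding the result. With roughly 25 catches on each axis, a strong preference such as three to one should be evident, although a modest one could be missed.

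She could conclude that the wasps spread about equally along and across the rows, with catches thinning away from the release point and no sign that rows strongly channel or block movement over the distances sampled.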